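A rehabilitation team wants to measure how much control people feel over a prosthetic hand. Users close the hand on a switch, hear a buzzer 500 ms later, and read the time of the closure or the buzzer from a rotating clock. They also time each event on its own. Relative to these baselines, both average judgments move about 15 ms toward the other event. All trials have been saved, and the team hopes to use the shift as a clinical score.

**What besides perception could produce this score?** Users might occasionally time the wrong event. Shift divided by delay gives 15/500, so about 3% of trials would suffice.

**What should the team fit?** Each user's untrimmed reports, timed from closure, need the mixture (1 − p)f(asked) + p·f(other). Baselines fix both normal densities, with 500 ms added for the buzzer, and p is the shared error rate.

**When is a perceptual reading supported?** It gains support when causal-inference models, which integrate apparently linked signals, beat both this mixture and unchanged baselines by about 2.5 AIC units or more.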